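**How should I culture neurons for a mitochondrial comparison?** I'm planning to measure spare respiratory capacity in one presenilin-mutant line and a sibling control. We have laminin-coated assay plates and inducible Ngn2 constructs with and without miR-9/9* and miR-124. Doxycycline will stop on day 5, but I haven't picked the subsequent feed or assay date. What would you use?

**Best answer**

You're looking for a limitation, and your open choices determine whether the cells ever run into it. Differences in capacity often stay invisible while demand is light. In fungal sorting, strains with better protein processing can resemble their parent when young, probably because they aren't yet secreting enough for it to count.

For your neurons, the relevant load is probably oxidative stress. Ordinary B-27 supplies antioxidants that lighten it, so the mutant's loss of spare capacity can go undetected.

Use Neurobasal Plus with 2% B-27 minus antioxidants as your primary feed for both lines from day 5, with your usual growth supplements, and replace it every three days. Labs don't all see the same thing, so test complete B-27 in neighbouring wells. If controls deteriorate, shorten the withdrawal equally for both lines. Choose the microRNA construct for speed and assay on days 12 and 20: it can reveal the deficit by day 12, whereas Ngn2 alone may take until day 20.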